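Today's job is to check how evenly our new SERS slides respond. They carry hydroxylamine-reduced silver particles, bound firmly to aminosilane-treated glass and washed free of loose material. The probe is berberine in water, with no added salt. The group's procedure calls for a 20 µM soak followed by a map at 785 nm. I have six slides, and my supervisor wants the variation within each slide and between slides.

The particles are already anchored to the glass when they meet the berberine. That settles the one concern I would have about using 20 µM.

In a liquid suspension of this silver with no salt, berberine has to bring the particles together as well as supply the spectrum. Its concentration then decides which aggregates form, and 20 µM would be well past the best dose of about 1 µM. On these slides the spacing was fixed during deposition. Berberine only occupies existing sites, so I have no reason to hunt for a narrow aggregation optimum. A well-covered surface actually suits my purpose, because small dosing errors will matter less. I will follow the procedure as written.

1. I will prepare one 20 µM solution for all the slides, so that they share any dilution error.
2. I will map a small area of each in water first, to identify background bands.
3. I will soak each slide in the same volume for the same time, then rinse and handle them identically.
4. On an edge region, I will choose a laser power and exposure that give stable repeat spectra without saturating the detector.
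5. I will collect the same grid on every slide, covering the centre and margins and checking focus as I go.
6. I will subtract baselines consistently and integrate 1242-1308 cm⁻¹ at each point.
7. For variation within a slide, I will report 100 times the standard deviation of those areas divided by their mean. For variation between slides, I will apply the same calculation to the six means.

Repeated readings at one position will show how much scatter comes from the instrument. If a slide has a dim patch, I will inspect it for scratches or sparse silver and include its location in the report.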